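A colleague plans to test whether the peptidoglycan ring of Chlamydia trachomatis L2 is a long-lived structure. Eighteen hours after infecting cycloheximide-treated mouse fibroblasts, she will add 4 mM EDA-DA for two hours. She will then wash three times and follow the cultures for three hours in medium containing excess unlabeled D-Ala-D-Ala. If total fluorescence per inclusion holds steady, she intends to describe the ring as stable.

That conclusion would not follow, because neither washing nor competitor ends labeling. Inhibiting MreB clears ring fluorescence within an hour, yet it comes back once the drug is gone, without added probe and despite excess D-Ala-D-Ala.

She should compare inclusion totals after an hour's chase with and without 75 µM A22. She should also wash extra treated wells and fix them after 30 and 60 minutes free of drug and probe. Recovery demonstrates reusable label, leaving open whether rings normally turn over quickly or A22 triggers their breakdown. Her report should describe the difference between chases as loss under MreB inhibition.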